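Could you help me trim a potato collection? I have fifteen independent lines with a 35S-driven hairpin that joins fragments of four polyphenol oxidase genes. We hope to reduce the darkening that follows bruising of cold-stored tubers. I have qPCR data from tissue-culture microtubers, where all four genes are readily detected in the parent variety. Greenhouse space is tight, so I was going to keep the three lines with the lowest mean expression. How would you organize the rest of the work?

Keep all fifteen until you have measured each gene in stored, bruised tubers. Even with a constitutive promoter, a target that is silenced in culture may escape under other conditions, or end up above the parental level. The evidence I am drawing on is limited and comes from fungi, but you can check it in potato by comparing the new values with your microtuber data.

1. Store and bruise parental tubers exactly as you will in the final test. Sample before impact and at intervals afterward, then choose early and later times that capture each gene's expression. Keep the pre-impact sample, since enzyme already present contributes to darkening.
2. Grow every line, the parent and an empty-vector control in small pots, with at least three plants each. Put their tubers through that treatment and sampling. This is the best use of your limited space.
3. Run a separate assay for each of the four targets and for the untargeted family members, using primers outside the hairpin's fragments.
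4. Choose references that remain steady through chilling and wounding. Calculate ΔCq as target Cq minus their mean Cq, and ΔΔCq by subtracting the ΔCq of identically treated parental tubers. If efficiencies are about 100%, expression relative to the parent is 2^(−ΔΔCq).
5. Choose your three lines from those values, one gene at a time. A low mean can mask an escaping gene, which matters most if its transcript is abundant.
6. If the same member escapes everywhere, the collection may contain no better line. Redesign the hairpin, or claim only the genes it suppresses.
7. In the full bruising test, remeasure the transcripts, assay total polyphenol oxidase activity and look for agreement among independent lines.

If tubers still darken while one member remains expressed, you cannot conclude that the family is unimportant.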